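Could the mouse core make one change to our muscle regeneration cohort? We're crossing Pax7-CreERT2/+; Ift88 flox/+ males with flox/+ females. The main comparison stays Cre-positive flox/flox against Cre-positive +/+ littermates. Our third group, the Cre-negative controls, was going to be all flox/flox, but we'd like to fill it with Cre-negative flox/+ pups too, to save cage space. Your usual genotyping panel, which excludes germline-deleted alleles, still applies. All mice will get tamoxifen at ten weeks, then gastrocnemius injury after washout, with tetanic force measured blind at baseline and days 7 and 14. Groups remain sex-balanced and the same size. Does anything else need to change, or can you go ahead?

Tetanic force records how strongly the injured muscle contracts, and its recovery is meant to show whether satellite cells need Ift88 to regenerate it. That reading requires separating the deletion from the effects of tamoxifen, the Cre driver and the floxed allele itself. Every mouse receives tamoxifen, and both groups in the main comparison carry one copy of Pax7-CreERT2, so drug exposure, Cre activity and any effect on Pax7 are already matched. The proposed change touches none of this.

What the change does assume is that, without Cre, one floxed copy is equivalent to two. This would fail if some supposed floxed alleles had been deleted in the germline, but the genotyping panel excludes those animals. It could also fail if the unrecombined allele reduced Ift88 function, because heterozygotes would then dilute an effect present in homozygotes. That is a small risk here. The loxP sites are placed to leave the gene working, and a substantial constitutive loss of Ift88 produces conspicuous developmental and kidney defects. Baseline force would also expose any existing weakness in the flox/flox animals. A subtle effect confined to regeneration is not strictly excluded, but nothing points to one, and the third group will still contain genotyped flox/flox mice while serving as a supporting control.

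The saving is real. From this cross, one pup in eight is Cre-negative flox/flox and one in four is Cre-negative flox/+, so accepting both triples the pool of eligible controls. The two Cre-positive groups, each at one in eight, still determine how many litters are needed, but the controls can now be chosen to share cages and balance the sexes more easily. They remain littermates with the same treatment, injury and blinded measurement, and group sizes are unchanged.

The core can go ahead and fill the third group with both Cre-negative genotypes, leaving the rest of the protocol as written.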